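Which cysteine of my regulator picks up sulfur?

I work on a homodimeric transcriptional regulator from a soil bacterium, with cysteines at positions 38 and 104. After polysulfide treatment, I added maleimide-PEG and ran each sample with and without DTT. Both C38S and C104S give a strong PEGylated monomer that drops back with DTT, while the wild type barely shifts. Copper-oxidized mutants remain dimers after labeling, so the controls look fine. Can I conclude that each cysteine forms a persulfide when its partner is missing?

Best answer: Every polysulfide lane you describe has been through maleimide-PEG, so none shows what the mutants were beforehand. A cysteine that has lost its partner can form a sulfur bridge to another subunit, and labeling can break that bridge. A mutant could be entirely covalent dimer and still give your result. Your shifts support sulfur incorporation, but they do not establish a free persulfide. The copper control cannot help, because ordinary disulfides survive labeling.

Repeat the experiment this way.

1. Take the wild type, both mutants and a cysteine-free double mutant at 20 µM, pH 8. Incubate each for 15 minutes at 30 °C with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide.
2. Divide each reaction in three. **Leave one part unlabeled.** Give the second 1–5 mM maleimide-PEG, and give the third the same followed by excess DTT.
3. Run them together on non-reducing SDS-PAGE without boiling.
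4. For each protein, calculate crosslinking from the unlabeled band intensities as dimer / (dimer + monomer).
5. Collect intact masses with and without iodoacetamide. Expect 32 Da per extra sulfur, 57 Da per alkylation and 89 Da for a trapped persulfide. Scan the dimer range too, since MALDI can give monomer peaks from material that is dimeric on gels.

If an unlabeled mutant is monomeric, its reversible shift supports a persulfide or longer chain. If it is dimeric and becomes PEGylated monomer, report a probable sulfur bridge cleaved during labeling. A dimer that withstands the label but yields to DTT fits a disulfide. Your two mutants need not agree.

The wild type, if monomeric, may have an internal bridge. Extra sulfur mass without alkylation would point to a polysulfide bridge there.

Evidence for this cleavage is narrow and qualitative, and its mechanism is inferred. Leftover polysulfide may contribute, but desalting is not a proven cure, so keep the unlabeled lane even if you desalt.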